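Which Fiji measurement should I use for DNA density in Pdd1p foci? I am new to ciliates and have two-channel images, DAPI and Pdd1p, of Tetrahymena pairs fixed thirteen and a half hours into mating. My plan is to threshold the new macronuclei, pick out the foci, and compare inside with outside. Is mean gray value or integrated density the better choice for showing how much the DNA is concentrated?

Stain a fresh batch with an anti-DNA antibody before measuring anything. It lights up these foci strongly even though DAPI leaves them dim. Most likely they are rich in DNA that takes up DAPI badly, so either statistic from your present images would mislead you. Since the explanation is unknown, any alternative dye needs checking against the antibody too.

Pick one that binds double-stranded DNA without sequence preference, from a different host than your anti-Pdd1p. Vary its concentration and the permeabilization until contrast levels off. Include DNase and no-DNA-antibody slides, which should both go blank in that channel, and an RNase slide, which should stay bright.

Then use mean gray value in single confocal planes. Draw regions on Pdd1p, and run Fill Holes on your nuclear mask so thresholding does not delete the foci. Subtract background, divide foci by nucleoplasm, and present antibody and DAPI ratios together. They should land above and below one, respectively.

Back this up with FISH against a repeated eliminated sequence. The support is qualitative, so avoid claiming absolute concentrations.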